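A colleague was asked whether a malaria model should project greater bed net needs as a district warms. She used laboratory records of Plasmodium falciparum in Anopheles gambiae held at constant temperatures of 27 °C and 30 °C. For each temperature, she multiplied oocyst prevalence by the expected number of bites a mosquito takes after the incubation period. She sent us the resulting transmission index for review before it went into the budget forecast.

The index needs another factor before it informs spending. It assumes that every established infection reaches the salivary glands, but above 28 °C many never do, however fast the successful parasites mature. Multiply each value by its own conversion probability, which is nearly one at 27 °C and roughly one in seven at 30 °C, and propagate the uncertainty. The hotter index falls about sevenfold. Evidence for that size is thin, so check it by dividing plateau gland prevalence by oocyst prevalence. Remeasure with local mosquitoes under fluctuating temperatures before changing net orders.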